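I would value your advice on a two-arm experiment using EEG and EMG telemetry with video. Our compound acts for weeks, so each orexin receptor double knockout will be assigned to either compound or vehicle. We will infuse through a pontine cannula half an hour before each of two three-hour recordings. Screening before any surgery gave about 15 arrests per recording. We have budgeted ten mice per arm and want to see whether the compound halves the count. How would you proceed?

Your controls will have a pontine cannula and an infusion only half an hour old, and your screening animals had neither. That combination can all but abolish arrests, whichever way you allocate or record the mice. Both arms could sit near zero even if the compound works.

Begin by assuming that 5% of the screening rate survives. That is 0.75 arrests per recording, with roughly half of recordings blank, and a total of m = 1.5 per control mouse.

For rate ratio R, each arm needs at least n = 7.85 × [1/m + 1/(Rm)] / (ln R)² for 80% power at two-sided 5% significance. A halving requires 33 per arm, rising to 82 if 2% survives and falling to 17 if 10% does. Simply discounting the screening rate by two thirds would have suggested five. These are optimistic numbers, since differences between mice do not cancel in parallel groups.

Next, run a pilot, because the expected loss is only thinly documented. Record before surgery, after healing without infusion, and after vehicle, to distinguish the effects of your implants from those of dosing.

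Since you want suppression, work on raising the control rate before proceeding. You could try infusing remotely, extending recovery, habituating the mice or offering palatable food, though none has been validated for this. Feed the resulting counts into a negative binomial simulation to set the arm size. If controls remain below one arrest per recording, ten per arm is suited only to finding large increases.

In the main experiment, randomize the mice and compare identically implanted arms, ideally after a vehicle recording in every animal. Present preoperative rates alongside, and score wheel running and inactivity to catch sedation. An unexpected rise that stays under the screening rate might partly reflect reversal of the procedure's effect.

Finally, analyze arrest length separately. Its mean has a relative standard error near 1/√N for N arrests, so sparse events cannot demonstrate unchanged duration.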